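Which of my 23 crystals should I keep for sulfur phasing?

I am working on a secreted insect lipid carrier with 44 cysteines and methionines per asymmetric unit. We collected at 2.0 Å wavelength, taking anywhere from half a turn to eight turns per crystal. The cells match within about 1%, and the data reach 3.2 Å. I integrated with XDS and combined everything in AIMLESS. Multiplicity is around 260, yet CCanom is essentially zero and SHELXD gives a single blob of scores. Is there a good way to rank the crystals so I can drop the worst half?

Accepted answer: You will probably want all 23. Change the merging program first, because that alone can make the difference between a few stray sites and most of the substructure. You are chasing differences of around 1%, and leftover scaling error can swamp them however high your multiplicity is.

Go back to the unmerged XDS files, check that they share an indexing convention, and feed the lot to phenix.scale_and_merge with Friedel mates kept apart. It applies local scales in reciprocal space and weights each data set with the anomalous differences in mind. Watch minimum_datafile_fraction, whose default of 0.30 would throw out your short sweeps. Try 0.05, or go lower if your smallest file has under 5% of the observations in your largest.

Please don't rank by individual CCanom. Perfectly useful crystals often score zero or a little below. To check for real non-isomorphism, get cell clusters from BLEND and merge those in Phenix too, because letting BLEND do it puts you back in AIMLESS. Run phenix.anomalous_signal and SHELXC on each, and stay with the complete set unless a cluster plainly beats it.

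I would be encouraged by an overall half-set anomalous correlation above about 0.6 and d″/σ around 1.3 or better at 3.4 Å, where noise gives 0.8. Your multiplicity is promising if it counts mates separately, and I would want overall I/σ comfortably past 100. Values of several dozen for those two can sound generous and still fall short. If the new merge is weak, collect more low-dose turns from good crystals.

Next, give SHELXC the Phenix output and truncate where d″/σ reaches 1.3–1.4, even if that is almost your limit. Run as many as 10,000 SHELXD trials, look for an island above the main CCall/CCweak cloud, and verify it with density modification.

This advice rests on narrow experience, and I can't say how XSCALE compares, so try it alongside.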